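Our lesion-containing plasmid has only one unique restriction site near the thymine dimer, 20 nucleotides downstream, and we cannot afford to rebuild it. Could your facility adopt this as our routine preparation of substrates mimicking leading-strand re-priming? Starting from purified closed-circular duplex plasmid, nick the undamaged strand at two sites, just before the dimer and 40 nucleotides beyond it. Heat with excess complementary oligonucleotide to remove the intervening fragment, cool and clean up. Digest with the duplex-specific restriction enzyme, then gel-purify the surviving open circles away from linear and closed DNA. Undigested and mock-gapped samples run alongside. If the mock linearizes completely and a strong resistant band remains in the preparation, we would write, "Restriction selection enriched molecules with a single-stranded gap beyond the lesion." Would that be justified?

The selection depends on which strand is removed and where the restriction site lies. Both nicks are in the undamaged strand, so releasing the fragment exposes the dimer and about 40 nucleotides beyond it on an intact circular strand. The site lies midway along this stretch, roughly 20 nucleotides from either duplex boundary. It should therefore be single-stranded and resistant in gapped molecules, but cleavable in those that are unnicked, singly nicked or still holding the fragment.

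The added oligonucleotide could defeat this scheme if it filled the gap. However, being complementary to the removed fragment, it has the same sense as the exposed strand and cannot pair with it as a replacement. It does form a short duplex containing the restriction site, which could compete for enzyme. That duplex is limited to one copy per plasmid, regardless of the oligonucleotide excess, so it would at most restore the number of sites present in the mock. Clean-up reduces both it and the free oligonucleotide further.

Heating might produce resistant DNA by another route. Irreversibly denatured closed circles or fully separated single strands could escape digestion, but these generally migrate differently from open circles and are excluded by the gel step. The kilobases of duplex outside the nicks are also far more stable than the short fragment.

The dimer itself might hinder cleavage, allowing ungapped molecules to survive. It lies about two helical turns from the site, however, and complete linearization of the lesion-containing mock would directly exclude that explanation, along with blocking methylation or inactive enzyme. Nicked and gapped circles migrate similarly, but the nicks are also well clear of the site, so merely nicked circles should become linear before purification. Any fragment that reanneals before digestion likewise restores the site, reducing yield without contaminating the product.

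A strong resistant open-circle band beside a fully linearized mock is thus best explained by a gap spanning the site, with boundaries expected from the nick positions. The proposed sentence claims enrichment, which requires neither absolute purity nor nucleotide-level mapping. Given those results, the statement is justified, and the preparation can be adopted as described without rebuilding the plasmid.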